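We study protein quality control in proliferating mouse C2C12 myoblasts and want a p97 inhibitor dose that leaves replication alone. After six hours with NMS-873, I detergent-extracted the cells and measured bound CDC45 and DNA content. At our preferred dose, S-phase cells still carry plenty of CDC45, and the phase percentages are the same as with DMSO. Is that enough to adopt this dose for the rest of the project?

Mark the S-phase cells with EdU before dosing, and adopt the dose only if those cells gain DNA as quickly as controls do.

Neither of your readouts shows movement. CDC45 stays on a fork whether it is running or stalled. Phase percentages stay the same if every phase lengthens by a similar factor, and hours of p97 inhibition can apparently do this to the point of near arrest. That evidence comes from human lines, with arrest outside S phase inferred from markers, so your myoblasts need their own test.

1. Run a pilot to learn when labelled, DMSO-treated myoblasts finish replicating.
2. Pulse a set of dishes with EdU, starting with 10 µM for 20–30 minutes. Fix one immediately for a baseline.
3. Rinse the others and add DMSO or each candidate dose.
4. Fix after three hours, after six hours, and at the finishing time from your pilot. Detect EdU, total DNA and phospho-histone H3.
5. Select EdU-positive cells, leaving out those that have divided. Subtract the G1 peak from their mean DNA signal, then divide by the distance between the G1 and G2 peaks. This value begins around 0.5 and nears 1 as replication ends.
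6. Compare the gain at each dose with the gain in DMSO, after confirming that the DMSO cells advanced. Count labelled cells that reach 4N or reappear in G1 as well.
7. Score mitotic cells, and pulse previously unlabelled dishes with EdU at the end of treatment. That late pulse reports current synthesis, although it cannot tell you how far cells have travelled.

Let the gain in DNA drive your decision. If it matches DMSO and synthesis and mitosis hold up, the dose suits your purpose. If the cohort lingers near its starting value, try less drug or a shorter exposure, and check that p97 is still inhibited.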